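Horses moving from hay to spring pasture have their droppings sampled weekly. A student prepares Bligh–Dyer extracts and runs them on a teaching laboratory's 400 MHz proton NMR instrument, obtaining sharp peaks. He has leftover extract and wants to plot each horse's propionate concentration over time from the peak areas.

**1. Removing broad background comes first. How is it done?**

Ultrafilter everything through rinsed 3 kDa membranes. Alternatively, subtract each point's local minimum within ±W, reset empty regions to zero, and exclude water.

**2. How is W chosen?**

Try widths around 175 Hz, keeping for all weeks whichever best reproduces ultrafiltered hay and pasture aliquots. Accuracy here is unestablished, so check by adding known amounts of propionate.

**3. Why not trust sharp peaks?**

They can sit on background at 1–5 ppm that adds different areas each week, mimicking a trend.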